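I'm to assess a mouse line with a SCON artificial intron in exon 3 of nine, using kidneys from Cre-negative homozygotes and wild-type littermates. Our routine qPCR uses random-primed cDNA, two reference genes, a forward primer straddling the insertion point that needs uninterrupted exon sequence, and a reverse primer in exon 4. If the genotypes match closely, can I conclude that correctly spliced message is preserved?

There's an extra splice donor inside an exon here, and such a donor can bypass its own acceptor for the next native one. That would drop the rest of exon 3, even without Cre. Labs report mixed outcomes, so each allele needs its own measurement.

To fool me, though, the shortened message would have to be counted as normal, as it would be at a distant junction. Could ours count it? The forward primer needs both parts of exon 3 joined, and the product has to continue into exon 4. Skipped transcripts lack that primer site, so substantial loss through skipping would lower my reading.

The routine assay therefore already checks the junction at risk. I'll run it unchanged and, if the values agree, report that correctly spliced message is preserved in kidney, within the assay's precision.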